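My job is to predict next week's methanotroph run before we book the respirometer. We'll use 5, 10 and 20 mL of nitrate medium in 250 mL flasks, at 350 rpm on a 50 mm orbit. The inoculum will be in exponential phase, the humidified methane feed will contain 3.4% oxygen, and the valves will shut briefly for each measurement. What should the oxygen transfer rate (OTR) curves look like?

Before drawing an exponential that hits a flat ceiling, I should ask whether the source stays constant while it is being used. A scanty source, topped up with interruptions, sags under load. Since transfer depends on a concentration difference, the ceiling then sinks a little as demand rises towards it.

My source is headspace gas with about a sixth of the oxygen in air. It can lose up to a tenth of that in a closure, and it drifts down across cycles as respiration builds. A sketch borrowed from aerated cultures would promise unrestricted growth right up to the plateau, and I might book too little time to see the curves level off.

So I'll draw broad shoulders that creep into their plateaus. That is how methanotroph curves behave on this gas, probably partly because of the depletion, though the cells' affinity for oxygen may matter too. For the heights I'll use about 23, 14 and 8 mmol/L/h for 5, 10 and 20 mL, which is 1–2 below what scaling from air gives. The fullest flask should bend first.

I'll allow roughly six to nine hours between first slowing and levelling off, with slack because the evidence on timing is thin. On the sketch, the end of unrestricted growth goes at the start of each shoulder.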